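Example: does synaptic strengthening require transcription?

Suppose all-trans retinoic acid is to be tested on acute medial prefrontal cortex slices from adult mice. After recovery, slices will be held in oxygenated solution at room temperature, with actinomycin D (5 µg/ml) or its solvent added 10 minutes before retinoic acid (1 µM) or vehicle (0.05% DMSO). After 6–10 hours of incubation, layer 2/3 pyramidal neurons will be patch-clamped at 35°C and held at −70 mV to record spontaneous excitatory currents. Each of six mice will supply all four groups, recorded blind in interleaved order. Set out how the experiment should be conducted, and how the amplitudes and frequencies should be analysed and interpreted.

The test is whether retinoic acid still strengthens synapses when transcription is blocked. Allocate slices from each mouse to vehicle, retinoic acid, actinomycin D and both drugs, matching solvent and incubation times. Protect both compounds from light and keep them present throughout incubation. Record several neurons per group for equal periods, using preset series-resistance limits and fixed event-detection criteria.

Could actinomycin D itself damage the neurons enough to mislead? Its toxicity depends largely on the gradual loss of transcripts and proteins, which is slow at room temperature, so widespread deterioration within 6–10 hours is unlikely. Moreover, both actinomycin groups receive the same exposure. The drug-only group supplies the proper baseline and would reveal any shift in currents, resting potential or input resistance. The design therefore needs no change.

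Calculate mean amplitude and frequency for each cell, without treating individual events as replicates. Analyse each measure with a mixed model containing retinoic acid, actinomycin D and their interaction, with cells nested within slices and mice. Larger amplitudes suggest stronger synapses, while higher frequency can reflect more synapses, greater release or more presynaptic firing. Estimate the interaction with its confidence interval, since significance in only one comparison does not establish a difference.

If retinoic acid enhances the currents in solvent and that enhancement is lost in actinomycin D, the strengthening requires transcription. If an enhancement of similar size persists, it does not require new transcription over this period.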